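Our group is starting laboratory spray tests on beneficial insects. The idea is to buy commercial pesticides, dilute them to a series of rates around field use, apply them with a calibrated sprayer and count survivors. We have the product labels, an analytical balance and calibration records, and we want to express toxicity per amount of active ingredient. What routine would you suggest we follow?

Assay every pack before you dose from it. Submit three representative portions for validated chromatography against a certified standard, and check that recovery is acceptable and replicates agree. Many packs will be within about a tenth of the label, but some may be a quarter short or over a third too strong. The supporting evidence is narrow and offers no general correction factor. Neither weighing nor calibration detects this error, which understates toxicity for weak packs and overstates it for strong ones.

Next, weigh out 1000 × R × V ÷ (D × C) grams, where R is the target in g/ha, V the batch in litres, D the deposit in L/ha and C the assayed content in g/kg.

Analyse a sample of each stirred mixture taken at loading, and weigh sprayed discs at the start, middle and end of each run. Report exposure as measured concentration times measured deposit, confirming that your series reaches the field rate.

Where analysis is impossible, ask for a lot certificate, describe rates as nominal and include an extra, higher treatment.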